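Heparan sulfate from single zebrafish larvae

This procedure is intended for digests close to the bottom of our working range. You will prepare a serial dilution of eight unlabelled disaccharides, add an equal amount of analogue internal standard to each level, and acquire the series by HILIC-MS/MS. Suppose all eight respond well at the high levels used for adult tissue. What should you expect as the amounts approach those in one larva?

Be prepared for ΔUA,2S-GlcNAc,6S to become unmeasurable while the supposedly more vulnerable trisulfated species remains visible. This can happen, probably through background from the internal standard, but evidence is sparse and our spike may behave differently.

1. Open the run with a solvent blank and a blank holding only the working amount of internal standard. Running them before strong calibrants limits confusion from carry-over.
2. Add injections of 0.025 pmol per disaccharide with and without the standard, to test each at trace level. Triplicate all four vials if possible.
3. Compare the blanks in every channel before retuning, because fragility cannot explain away a blank peak. A peak in both suggests contamination or carry-over, while one confined to the spiked blank points to the spike.
4. For the latter, test another lot, other transitions or a lower spike, watching precision. Recheck, since none is guaranteed.
5. Keep the method if the blanks are clear and all eight are measurable when spiked. If background lingers, set limits from repeated spiked blanks and list larval signals at that level as not detected.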